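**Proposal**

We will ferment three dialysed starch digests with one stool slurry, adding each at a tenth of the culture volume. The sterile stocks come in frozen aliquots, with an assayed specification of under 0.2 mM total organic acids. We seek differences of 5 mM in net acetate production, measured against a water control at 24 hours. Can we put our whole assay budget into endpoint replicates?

**Review**

Crediting a final total to one process overstates it if something absent from the blank also contributes. Weight loss on heating in oxygen can exaggerate a polyamine coating on carbon nanotubes in this way, probably because the tubes burn too. In food fermentations, acids that survive dialysis can pass for microbial products, even while declining.

That requires an appreciable starting difference between food and control. Your stocks can add at most 0.02 mM, which is negligible beside 5 mM. Endpoint subtraction is adequate, so spend the budget on replicate vessels, subtract the mean control value and report the differences with their uncertainty.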